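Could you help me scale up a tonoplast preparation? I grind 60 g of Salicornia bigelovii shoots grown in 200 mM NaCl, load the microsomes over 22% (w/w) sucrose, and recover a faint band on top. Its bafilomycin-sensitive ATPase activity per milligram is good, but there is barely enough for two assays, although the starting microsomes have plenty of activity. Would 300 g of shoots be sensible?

Plenty of activity enters your tube, yet little appears on the 22% layer. Look underneath before harvesting more. Tonoplast in this plant is thought to band around 26–31% sucrose (1.11–1.13 g/mL), so your step probably lets most through. Good activity per milligram says nothing about recovery.

Assay any saved cushion and pellet, then load fresh microsomes onto continuous 20–45% sucrose. Centrifuge at 4°C and 100,000 × g for about 14 hours. Cut twelve equal fractions, take refractometer readings, and calculate how much of the total bafilomycin-sensitive activity each contains. Trust these readings over my range, which is inferred from fraction positions.

Measure vanadate-sensitive ATPase and chlorophyll to track plasma membrane and thylakoids, and include mitochondrial and endoplasmic reticulum markers, since collecting deeper can cost purity.

Now rebuild your tubes with an upper layer slightly lighter than the tonoplast peak and a lower layer slightly heavier. Harvest where they meet, keeping the buffer recipe unchanged. You may find that 60 g is enough.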